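A strong change in one part of a mixture is scaled down by every part that fails to join in. Kidney cells lacking the signalling protein Rac1 have too much activity of the contraction regulator RhoA, specifically in the phase before division. An extract of an unsynchronized culture can look normal, since most of its cells are in other phases.

Similarly, a plant given a virus resistance gene may stay much greener than its susceptible parent and yet curl just as badly. A single rating for disease follows the curling and understates the benefit. Both effects emerge when the components are measured apart.

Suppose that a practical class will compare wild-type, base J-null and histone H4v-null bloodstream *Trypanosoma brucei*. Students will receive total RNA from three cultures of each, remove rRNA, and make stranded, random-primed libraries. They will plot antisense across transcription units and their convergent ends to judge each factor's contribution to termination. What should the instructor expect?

Each plotted value combines RNAs with and without poly(A) tails, so a response limited to one class will be diminished. After J loss, the tailed antisense is the counterpart of the cells about to divide, or of leaf colour. The remaining antisense probably acts like the other phases, or the curling. For illustration, a sixfold rise in 1% of the RNA adds just 5% overall. Expect nearly flat J-null ratios, and students who conclude that J does nothing.

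The H4v result has to be known, as dilution cannot predict it: antisense rises by up to about twofold across whole units in depleted libraries, but barely moves in poly(A) libraries.

The preparations thus reveal different defects. Depletion, with 10–100 times more baseline antisense, shows the broad one, while poly(A) selection shows the local J-dependent peaks. Have students split each RNA and make both, then compare mutant with wild type within each preparation. They should normalize to total mapped reads, because normalizing to total antisense would cancel the H4v increase.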